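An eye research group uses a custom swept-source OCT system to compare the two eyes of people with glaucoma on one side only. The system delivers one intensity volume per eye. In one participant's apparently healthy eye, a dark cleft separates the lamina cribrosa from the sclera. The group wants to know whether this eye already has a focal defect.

**1. Most graders would first check neighboring slices and the en face view. Why is that insufficient?**

Those checks reject random noise. Scleral birefringence, however, alters polarization over a region of tissue, so a receiver sensitive to one polarization can show a consistent false cleft. Sweeping the source does not prevent this.

**2. Which measurement distinguishes the possibilities?**

The group should establish whether its volume is already polarization-independent, in which case this concern does not apply. Otherwise, it needs dense imaging with two orthogonal detection channels and balanced reference powers. After pinpointing the cleft in the coherent sum, |E1 + E2|², it should examine the same section in the intensity sum, |E1|² + |E2|². A cleft that closes is artifactual. One that stays open supports damage, provided it is not a shadow.

**3. What can be reported without that measurement?**

The group should describe its instrument and report a possible marginal defect, stating that birefringence artifact remains unexcluded. Artifact rates are barely characterized and may differ on a custom system.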